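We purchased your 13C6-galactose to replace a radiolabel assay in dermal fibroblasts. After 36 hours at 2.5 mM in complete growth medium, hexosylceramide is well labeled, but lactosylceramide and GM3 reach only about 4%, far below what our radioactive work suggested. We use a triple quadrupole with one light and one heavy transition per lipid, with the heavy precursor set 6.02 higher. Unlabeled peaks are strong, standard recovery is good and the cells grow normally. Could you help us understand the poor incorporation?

Your method is most likely missing the label. Galactose feeds both UDP-galactose and UDP-glucose, so both hexoses in lactosylceramide and GM3 can be labeled. With hexosylceramide well labeled, much of the new material should be at +12.04, which you aren't monitoring.

Reinject your extracts with +6.02 and +12.04 precursors. Keep the product unchanged for sphingoid base or sialic acid fragments (m/z 264.3 or 290.1), and shift any that retain labeled hexoses. Calculate incorporation as both heavy signals over light plus heavy, using an unlabeled extract for background.

If +12 is also low, slow turnover of large existing pools is the next explanation. Radioactivity detects new synthesis even when fractional labeling is small, so try 24, 48 and 96 hours in subconfluent cells, refreshing the tracer medium at 48.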